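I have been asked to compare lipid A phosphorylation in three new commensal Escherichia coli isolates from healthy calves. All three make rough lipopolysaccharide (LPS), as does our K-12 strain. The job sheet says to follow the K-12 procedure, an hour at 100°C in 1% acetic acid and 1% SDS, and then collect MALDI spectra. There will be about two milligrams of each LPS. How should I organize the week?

Before committing any stock, I need to see its intact LPS band disappear. I'll hydrolyze a little of each beside K-12, then compare equal treated and untreated loads by silver-stained SDS-PAGE. Success with K-12 is no guarantee. One Burkholderia pseudomallei strain withstands a treatment that cleaves others of its species, possibly through a difference in its core, and I can't assume calf isolates are exempt.

A surviving band means trying 2% each of acetic acid and SDS, followed by 4% each if necessary. Each run gets about four hours at 100°C, sampled hourly for another gel.

Stronger acid could strip the very phosphate I am measuring. If I escalate, I'll compare the spectrum with one from a separate preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Both might do similar harm, so I'll also compare K-12 under ordinary and stronger conditions, watching for missing phosphate (80 Da), aminoarabinose (131 Da) and acyl chains.

Monday goes to the gel, and each stock will then get the lightest treatment that removes its band.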